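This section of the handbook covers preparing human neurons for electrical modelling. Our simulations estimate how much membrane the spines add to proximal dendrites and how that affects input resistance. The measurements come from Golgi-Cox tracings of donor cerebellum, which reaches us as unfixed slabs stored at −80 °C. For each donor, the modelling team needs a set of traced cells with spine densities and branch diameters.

Conventional room-temperature impregnation lets thawed tissue decay, so neurons and spines disappear and models receive too little membrane.

1. Immerse 3 mm slabs in chilled stain while barely thawed, because self-digestion accelerates with warmth.
2. Keep the jars dark in ice water, which preserves severalfold more stainable neurons.
3. Continue for 30 days, since cold filling is slow, refreshing with chilled stain on days 1, 8, 15, 22 and 28.
4. Check a warmer piece from the same donor before modelling, because evidence is sparse and cold can leave distal branches unfilled.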